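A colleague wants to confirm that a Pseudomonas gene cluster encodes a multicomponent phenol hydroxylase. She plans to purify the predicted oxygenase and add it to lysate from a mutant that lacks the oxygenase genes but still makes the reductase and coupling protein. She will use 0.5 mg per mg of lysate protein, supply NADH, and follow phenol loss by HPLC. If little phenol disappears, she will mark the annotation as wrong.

A negative result at that one loading would not justify changing the annotation. With isoprene monooxygenase, an iron-poor oxygenase preparation fully restores propyne-inactivated lysate at about 0.1 mg per mg of lysate protein yet gives a lower rate at 0.25, possibly by tying up scarce partner proteins. Phenol hydroxylase need not share this behavior, but her assay also depends on a fixed supply of partners.

She should test 0, 0.025, 0.1 and 0.25 mg per mg alongside her planned 0.5, all in duplicate with identical lysate and buffer volumes. Lysate from the induced parent strain provides a positive control, and the zero dose gives the background phenol loss to subtract. If the rate is still increasing at the top, she should go higher. Any specific activity must come from the range where net rate is proportional to added protein.

Reproducible phenol conversion at a low dose supports the annotation even if 0.5 gives almost none. The plan should go ahead with the full series in place of the single loading.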